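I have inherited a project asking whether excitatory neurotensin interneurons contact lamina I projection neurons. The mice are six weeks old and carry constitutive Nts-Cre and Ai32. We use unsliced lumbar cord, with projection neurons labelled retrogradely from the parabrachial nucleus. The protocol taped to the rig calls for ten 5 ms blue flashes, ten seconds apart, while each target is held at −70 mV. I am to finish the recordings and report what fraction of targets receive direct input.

The usual approach is to flash, record and count responders. Its flaw is that a blank trace looks the same whether the connection is missing or the presynaptic cells never fired. Do I have a particular reason to fear the latter?

I would if Ai32 had recently been switched on with tamoxifen. Opsin probably accumulates for weeks after recombination, so cells can fluoresce at one week while light moves them only a millivolt or two. Such animals need about three weeks before mapping.

But this Cre is constitutive and has been active since development. There is no induction date and no waiting period to add. The rate is suitable too. Nts-Cre cells in unsliced cord often miss pulses at 2 Hz, but they follow 0.1 Hz, which is what one flash every ten seconds gives me. I can run the protocol as written.

1. During ordinary setup, I will record labelled cells from rest and note spike probability and jitter under the mapping light, as I would for any population on a new rig.

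2. I will hold each projection neuron at −70 mV and deliver the ten flashes.

3. I will mark currents with short, nearly constant latencies as candidate direct inputs. I will not require them to follow fast trains, since missed presynaptic spikes could disqualify a real connection.

4. I will seek confirmation in tetrodotoxin plus 4-aminopyridine, which blocks spike-dependent relays while allowing illuminated terminals to release transmitter.

5. I will divide the number of targets with direct input by the number tested, listing confirmed and candidate inputs separately. Blank traces will count as no detected input.

Nothing here calls for older mice or a curve of photocurrent against time. I will book the rig and carry on with the animals we have.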